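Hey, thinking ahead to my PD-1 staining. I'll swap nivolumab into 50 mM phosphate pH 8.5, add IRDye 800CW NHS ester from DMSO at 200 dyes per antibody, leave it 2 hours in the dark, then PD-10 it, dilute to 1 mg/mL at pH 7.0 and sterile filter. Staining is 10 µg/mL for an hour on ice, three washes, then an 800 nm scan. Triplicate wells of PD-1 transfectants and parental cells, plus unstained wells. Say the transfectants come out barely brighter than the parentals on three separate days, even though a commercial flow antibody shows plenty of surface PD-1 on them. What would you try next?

The commercial antibody establishes that PD-1 is on the surface, and three similar failures point to the conjugate. The unusual step is the 200-fold dye excess. IRDye 800CW labelling normally uses a few equivalents to attach one or two dyes per IgG. An antibody has roughly 80 to 90 lysines, and two hours at pH 8.5 could modify dozens of amines despite competing hydrolysis.

That much bulky, negatively charged dye can obstruct the binding sites or destabilise the antibody. A modest affinity loss would be tolerated, because 10 µg/mL is about 67 nM, well above nivolumab's nanomolar dissociation constant. At this loading, however, severe loss of binding is likely, and weakened antibody would also come off during the washes.

Crowded cyanine dyes also quench one another, so whatever binds may be dim. Heavy labelling and free dye escaping a single PD-10 column could additionally raise the background on both cell lines. These effects can further reduce contrast, but share the same cause. Adding more conjugate or increasing the scanner gain is unlikely to help.

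The next step is to label fresh nivolumab with much less dye, for example 3, 5 and 10 equivalents, aiming for about one to two dyes per antibody. Remove free dye thoroughly and measure the loading from absorbance at 280 and about 780 nm, correcting the 280 nm reading by about 3% of the dye peak. A strong blue-shifted shoulder near 700 nm in the old batch would support dye stacking. Then compare old conjugate, new conjugate and unlabelled nivolumab on both lines using an anti-human IgG secondary in another channel. Poor staining by the old batch alone would support lost binding, whereas preserved staining would point to quenching or dye background. The lightly labelled antibody should restore clear transfectant staining that excess unlabelled nivolumab blocks.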